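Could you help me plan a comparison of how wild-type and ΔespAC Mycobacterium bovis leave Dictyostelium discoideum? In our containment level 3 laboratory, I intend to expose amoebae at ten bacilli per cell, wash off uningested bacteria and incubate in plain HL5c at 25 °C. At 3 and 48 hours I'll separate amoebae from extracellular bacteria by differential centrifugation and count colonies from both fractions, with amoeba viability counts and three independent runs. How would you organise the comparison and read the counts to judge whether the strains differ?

Your extracellular count reflects release, carry-over from washing, re-uptake and any growth in the medium. With no antibiotic, growth is the first thing to size up. M. bovis doubles roughly daily at 37 °C in a suitable broth, giving only about two doublings in your 45-hour window. At 25 °C in HL5c, I would expect well under one. To mimic a severalfold difference in exit, that growth would also have to differ substantially between strains. Plain medium is therefore reasonable, and it avoids killing the escaped bacteria you want to count. An amoeba-free well for each strain will confirm this.

The amoebae are faster, doubling roughly every 8–12 hours, so they could increase about 15- to 50-fold. Seed them sparsely enough to avoid overcrowding by 48 hours, and use your viability counts to check that lysis isn't supplying the free bacteria. They will also re-ingest some bacilli, so you are measuring net release.

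Bacterial clumps can sediment with amoebae, but this would mislead mainly if the strains partitioned differently. Passing the amoeba-free samples through the same spins will show how much crosses over.

I would run the design as proposed, with both strains side by side. Use the 3-hour counts to establish uptake and residual extracellular background. At each time, correct for fraction volumes and calculate extracellular CFU divided by extracellular plus amoeba-associated CFU. Compare the rise in this proportion between strains within each run, and report total CFU alongside it. Since EspA and EspC support ESX-1 secretion, I would expect wild type to show the larger extracellular share and the mutant to remain more cell-associated. With similar totals and amoeba viability, that indicates an exit defect. A falling mutant total would point to poorer survival, while greater amoeba death with wild type would suggest that lysis contributes to release.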